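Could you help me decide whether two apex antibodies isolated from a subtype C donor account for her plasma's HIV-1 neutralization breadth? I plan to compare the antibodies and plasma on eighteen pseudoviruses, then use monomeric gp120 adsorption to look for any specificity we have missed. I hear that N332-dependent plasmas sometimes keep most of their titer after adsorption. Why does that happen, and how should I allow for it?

It does happen, even with gp120 binding gone by ELISA, but the reason has not been settled. The antibodies might favor assembled trimer over monomer. Alternatively, the beads might remove them while another specificity holds up the titer. Other labs have seen gp120 take out most of the broad activity, so find out how your donor behaves.

1. Titrate the plasma, each antibody and their mixture on your eighteen viruses in TZM-bl cells. Note any viruses that only the plasma neutralizes.

2. Most importantly, test plasma and antibodies against single and double N332-supersite glycan knockouts with matched wild types. Include the viruses from step 1 where pairs are available, and try to cover several subtypes. A reasonable criterion for plasma is a greater than 2-fold ID50 reduction in more than three backgrounds. Without this step, weak depletion could look like confirmation that your apex antibodies explain everything.

3. Test the apex, gp120-gp41 interface and membrane-proximal external region at the same time. Some activity may stay unassigned.

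4. Adsorb the plasma on gp120 and control beads, and verify removal by ELISA.

5. If depletion is weak, choose a virus whose knockout cuts the plasma titer more than 2-fold, provided there is one. Titrate both bead-treated samples against that pair together. If the gp120-adsorbed sample still loses more than 2-fold on the knockout, the beads left N332-dependent activity behind. If its wild-type titer falls and the knockout effect vanishes, the beads removed that activity against this virus, and you should map the remainder elsewhere.

6. Compare the profiles. Glycan dependence in the plasma that neither antibody shares indicates activity your pair does not reproduce, although confirming its epitope would take an isolated antibody.

If you find that mismatch, report the pair as a partial explanation and return to her B cells to look for an N332-directed lineage.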